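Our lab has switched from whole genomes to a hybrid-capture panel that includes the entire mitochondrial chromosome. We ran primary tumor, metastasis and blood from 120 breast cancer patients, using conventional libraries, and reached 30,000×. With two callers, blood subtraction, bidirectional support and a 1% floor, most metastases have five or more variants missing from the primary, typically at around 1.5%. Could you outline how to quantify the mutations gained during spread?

Recount at 5% first, and admit lower calls only if their substitution spectrum earns it. Capture adds depth but leaves systematic errors, which can satisfy both callers and both read directions. An error hovering near 1% can pass in the metastasis, miss in the primary and blood, and look newly acquired.

For comparison, collect concordant calls above 5%, under 1% in blood, with at least two reads each way, omitting 513–525 and 3105–3109. Profile them by strand and trinucleotide, treating the control region separately. Do likewise for the 1–2%, 2–3% and 3–5% bands. Be wary wherever T>G grows and the normal predominance of heavy-strand C>T and light-strand T>C fades. Assuming a constant true spectrum, a band's minimum artifact share is roughly (p − r)/(1 − r), with p its T>G fraction and r that of the high calls.

Your panel may have different errors, so inspect all transversions. Lower the floor only through matching bands, and check the primary's reads before scoring any gain. Leave the rest unresolved pending independent, error-corrected libraries.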